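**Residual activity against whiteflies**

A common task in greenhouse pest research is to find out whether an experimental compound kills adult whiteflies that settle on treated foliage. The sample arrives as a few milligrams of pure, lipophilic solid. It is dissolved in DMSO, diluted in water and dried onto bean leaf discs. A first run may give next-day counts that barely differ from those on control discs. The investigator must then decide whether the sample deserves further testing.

Repeat the assay with 0.01% Tween-80 in all treatments and controls before increasing the deposit or replacing the solvent. A compound can dissolve completely and still be poorly delivered from a waxy leaf to a waxy insect. Without surfactant, even a deposit many times the otherwise effective amount may do nothing. Improved spreading and uptake are the probable reasons.

1. **Prepare the diluent.** Bring 100 µL of Tween-80 to 10 mL with water. Dilute 1 mL of this to 100 mL to obtain 0.01% (v/v).
2. **Prepare the doses.** Make a threefold series in DMSO and dilute each member a thousandfold into the diluent. Treat plain DMSO likewise for the control. Every solution now contains the same surfactant level and 0.1% DMSO.
3. **Prepare a comparison.** Make matching doses and a separate control without Tween.
4. **Treat the discs.** The deposit equals concentration multiplied by volume and divided by area. Thus 100 µL at 10 µg/mL on 10 cm² gives 100 ng/cm². Let the discs dry.
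5. **Confine adults to the treated surface.** Use about ten per dose in each of three cohorts.
6. **Score at 24, 48 and 72 hours.** Record intoxicated and dead insects separately, since residues may need two days to kill even with surfactant.
7. **Correct and fit.** Require vehicle mortality below 10%. Calculate (T − C)/(1 − C), where T is the treated proportion dead and C is that of the matching control. Fit the dose–response curves and state the vehicle with each estimate.

Activity confined to the Tween series shows that formulation limited the first run. If both series fail, proceed to other adjuvants or solvents, larger deposits or synergists.

The evidence behind this practice is narrow, and 0.01% is a working level that may not be optimal. The paired series and their controls establish whether it helps, and is tolerated, in whiteflies.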